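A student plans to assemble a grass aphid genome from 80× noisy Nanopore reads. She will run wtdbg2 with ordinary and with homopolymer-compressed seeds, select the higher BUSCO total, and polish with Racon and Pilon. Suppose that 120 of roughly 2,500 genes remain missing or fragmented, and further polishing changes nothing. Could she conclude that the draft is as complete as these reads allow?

Her conclusion would equate the best single attempt with the limit of the data. That is safe only if whatever defeats the best attempt also defeats all the others. Procedures with different sensitivities can each capture something that the rest overlook.

The polishing plateau does not settle this, since polishing mainly corrects sequence already assembled. Her two seed types probably recognise different overlaps, and some of the 120 genes may lie intact in the run she set aside. She would then be underrating her reads and accepting avoidable gaps.

Ordinary and compressed runs can recover different genes and end their contigs at different places, so that merging improves on both. How often this happens is not established. She should return to the two unpolished drafts and compare BUSCO identifiers. If, say, 50 were complete only in the weaker, the rough ceiling on the gain would be 50/2,500, or two percentage points. Aligning the drafts would show any additional joins.

Given such differences, she should run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` close to the other's N50. If the merge exceeds both unpolished inputs in completeness and contiguity, without swelling in size or duplication, she should polish it and count the missing genes again.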